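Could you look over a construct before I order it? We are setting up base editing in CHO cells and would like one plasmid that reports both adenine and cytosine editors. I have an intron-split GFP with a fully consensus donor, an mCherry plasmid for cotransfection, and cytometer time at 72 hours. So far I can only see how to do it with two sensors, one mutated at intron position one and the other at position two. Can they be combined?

Yes, and combining the mutations also fixes a problem with your separate sensors: both would probably be green before editing. With consensus flanks, a single change at either donor position leaves a substantial fluorescent population, sometimes approaching the parent's. The likely reason is that the flanks hold U1 in place while abundant plasmid makes up for imperfect splicing. A dark starting state needs two hits.

1. Verify on your map that the last exon base and intron positions three to six match consensus. Leave them alone, since your edited products will depend on them. One donor change plus an altered flank would still be off.

2. Mutate both donor bases, so that the adenine editor repairs the first and the cytosine editor repairs the second. Check that each target lies in its editor's window. Neither editor restores the canonical donor, but each makes a single mutant that should fluoresce.

3. Clone the double mutant and both expected products, along with a few backup off/on pairs. Transfect each without editor, with mCherry, beside the parent. Proceed only if the off state is at background and its products are strongly positive. This matters because the pattern is known from just one intron in human and mouse lines, and hamster cells could differ.

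4. For each editor, calculate signal as percent positive with editor divided by percent positive for that editor's own cloned product. Keep the gates identical. Include intensity, since the percentage can saturate and the two products may differ in brightness.

5. Run the guide with nickase or nuclease alone and confirm that no signal appears.

6. Sequence the edited reporters. Rebuild and test any bystander products, as changes in the adjacent exon can abolish fluorescence.

The result measures editing of an overexpressed plasmid. It won't tell you how these donors would splice in a chromosomal gene.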